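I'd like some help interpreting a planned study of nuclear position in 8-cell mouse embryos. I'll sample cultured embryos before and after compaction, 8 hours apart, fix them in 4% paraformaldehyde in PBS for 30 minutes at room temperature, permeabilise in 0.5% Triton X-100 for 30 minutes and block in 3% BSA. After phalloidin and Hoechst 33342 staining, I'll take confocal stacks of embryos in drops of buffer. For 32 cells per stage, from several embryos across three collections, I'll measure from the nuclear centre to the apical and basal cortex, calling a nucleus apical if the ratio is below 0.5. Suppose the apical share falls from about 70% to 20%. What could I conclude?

If this shift proved false despite clean staining and agreement across collections, I would look first at fixation, since every embryo passes through it. Paraformaldehyde and detergent can shrink cells somewhat, but uniform shrinkage cancels in a ratio. To mislead you, processing would have to move nuclei several micrometres along the apical–basal axis, preferentially at one stage, in about half the cells. That is unlikely with routine crosslinking before permeabilisation, and imaging in drops avoids squashing by a coverslip. Distortion that large should also show in the phalloidin outlines.

The other step to examine is the measurement, because compaction reshapes the cells you are measuring against. Taking your ratio as apical distance over basal distance, the cutoff selects nuclei centred in the outer third of the cell. If the axis shortened from roughly 35 to 30 µm, that boundary would move by under 2 µm. This could reclassify borderline nuclei, but would explain a 50-point fall only if most sat just at the cutoff, which your raw distances will show. Define the axis the same way in three dimensions at both stages.

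You could reasonably conclude that nuclei shift from mostly apical to more central or basal positions during the 8-cell stage, from about 22 of 32 cells to about 6. This is position relative to the cell's boundaries, and a non-apical nucleus is not necessarily basal. The shift accompanies compaction, but these snapshots would not show that compaction causes it or that the nuclei are actively transported.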